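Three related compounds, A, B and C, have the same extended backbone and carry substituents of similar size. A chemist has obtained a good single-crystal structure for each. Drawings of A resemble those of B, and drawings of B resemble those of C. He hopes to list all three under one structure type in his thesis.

Question 1. Why would a routine software match be insufficient?

Each common test has a blind spot. XPac finds periodic arrangements, and an arrangement of alternate molecules can repeat in three dimensions while those between them differ. Mercury reveals such unmatched neighbours, but with long backbones its usual cluster of 15 may never leave one double layer. It then says nothing about how those layers stack.

Question 2. What evidence would justify grouping two of the compounds?

He needs both tests to pass. Using corresponding backbone atoms and default tolerances, he must find an XPac 3-D construct and see that every molecule belongs to it. He must also obtain a complete Mercury overlay of 20 to 30 molecules, allowing molecular differences and starting from tolerances of 20% and 20°. That size is only a practical guide, so he should look at the cluster and expand it until it crosses into the next double layer.

Question 3. If B shares only a layer with each of the others, what follows for A and C?

Nothing follows yet, because those could be two different layers. He must compare A with C directly, however similar their substituents are.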